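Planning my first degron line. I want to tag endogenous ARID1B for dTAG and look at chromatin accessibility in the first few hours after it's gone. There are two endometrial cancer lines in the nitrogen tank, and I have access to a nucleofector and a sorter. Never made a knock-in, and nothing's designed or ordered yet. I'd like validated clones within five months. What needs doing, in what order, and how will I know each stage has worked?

Five months is feasible but tight, so order reagents while checking the cells.

1. Weeks 1 to 3: Blot both stocks for ARID1B beside a known positive line. Some cancer lines lack it, leaving nothing to degrade, so proceed only with one showing a clear, correctly sized band. Check mycoplasma, ARID1B copy number, ARID1A status and single-cell growth. Prefer ARID1A loss for studying ARID1B dependence. Order three guides near the stop codon and a guide-resistant FKBP12(F36V)-HA-P2A-GFP donor with 500 to 800 bp arms.
2. Weeks 4 to 6: Nucleofect Cas9 ribonucleoproteins and sequence, seeking over 50% indels.
3. Weeks 7 to 9: Add donor with the best guide, confirm both junctions by PCR, and sort GFP-positive cells into five 96-well plates.
4. Weeks 10 to 15: Identify sequence-correct clones lacking untagged alleles, and freeze early.
5. Weeks 16 to 20: Confirm normal baseline ARID1B and over 90% loss within two hours of 500 nM dTAGV-1. Pilot ATAC-seq in two clones against DMSO.

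If tagging impairs function, try the N-terminus.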